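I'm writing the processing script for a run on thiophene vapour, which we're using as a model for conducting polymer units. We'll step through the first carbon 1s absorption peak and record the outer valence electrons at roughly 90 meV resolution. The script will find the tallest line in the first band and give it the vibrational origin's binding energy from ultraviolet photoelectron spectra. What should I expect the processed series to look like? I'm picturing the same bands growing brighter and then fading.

A series processed that way could look perfectly aligned and still have the wrong energies. Whenever the tallest line is vibrationally excited, your script will make every kinetic energy too high by that vibrational energy.

Be prepared for changes in shape as well as brightness. In gaseous pyrrole at the carbon edge, the first band's normally dominant origin can become impossible to pick out, while the second band's outline changes far less. Neither behaviour is guaranteed in thiophene, so build in a check.

Take an extra scan several eV below the absorption peak, with the slits and pass energy used for the series. Convert all the scans to binding energy with calibrated photon energies, and plot them together before any alignment. If the origin stays resolved and securely assigned, have the script use it, however weak it gets.

If it doesn't, first try the main peak of whichever band changes least. Once you have confirmed that it is measurable and steady enough throughout, take its direct binding energy, BE, and measured kinetic energy, KE, and add (hν − BE) − KE to the axis.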